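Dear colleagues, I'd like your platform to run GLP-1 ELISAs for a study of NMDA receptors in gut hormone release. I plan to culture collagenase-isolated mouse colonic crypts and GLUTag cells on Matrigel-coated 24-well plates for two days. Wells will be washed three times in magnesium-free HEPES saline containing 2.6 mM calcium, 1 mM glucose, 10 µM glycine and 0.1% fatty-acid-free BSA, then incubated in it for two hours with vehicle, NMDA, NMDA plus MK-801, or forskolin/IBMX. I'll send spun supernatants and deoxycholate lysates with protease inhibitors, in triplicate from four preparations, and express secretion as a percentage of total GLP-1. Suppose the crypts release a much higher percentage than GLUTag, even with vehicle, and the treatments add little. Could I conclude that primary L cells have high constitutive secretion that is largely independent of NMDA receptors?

A high percentage can reflect more secretion, more leakage or less hormone recovered in the lysate, so I would first ask what the buffer does to each culture. Glycine at 10 µM supports NMDA receptors and is probably too dilute to activate chloride channels much. Fatty-acid-free BSA limits peptide adsorption without supplying a lipid stimulus. Deoxycholate can stimulate L cells, but it arrives after the supernatant is collected, and ordinary assay dilution checks should reveal any ELISA interference.

Omitting magnesium is more troubling. Besides unblocking NMDA receptors, it removes an ion that integrins need to grip Matrigel, and calcium is a poor substitute. Three washes and two hours in this saline could loosen or injure fragile crypt cultures more than an established cell line. Injured cells would leak GLP-1 into the supernatant, while intact detached cells would be discarded in your spin, taking their hormone out of the total. Both effects would inflate apparent release in every treatment group.

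Magnesium-free saline with glycine also lets glutamate released by the cultures activate NMDA receptors in vehicle wells, leaving little for added NMDA to do. However, MK-801 should then pull release below the vehicle level, so this alone would not explain flat results. The most telling observation would be the weak response to forskolin/IBMX, which should strongly stimulate healthy L cells. If that fails, the preparation has not shown that it could reveal an NMDA effect.

I am fairly confident that you could not draw this conclusion, although less sure that magnesium withdrawal would be the cause. The main risk is mistaking damage and cell loss for constitutive secretion. Before the full study, compare vehicle and forskolin/IBMX with and without about 1 mM magnesium, including in the washes. In those wells, also measure LDH release and the GLP-1 in the spun pellets. Lower basal release, less damage and restored stimulation with magnesium would point to a buffer artefact.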